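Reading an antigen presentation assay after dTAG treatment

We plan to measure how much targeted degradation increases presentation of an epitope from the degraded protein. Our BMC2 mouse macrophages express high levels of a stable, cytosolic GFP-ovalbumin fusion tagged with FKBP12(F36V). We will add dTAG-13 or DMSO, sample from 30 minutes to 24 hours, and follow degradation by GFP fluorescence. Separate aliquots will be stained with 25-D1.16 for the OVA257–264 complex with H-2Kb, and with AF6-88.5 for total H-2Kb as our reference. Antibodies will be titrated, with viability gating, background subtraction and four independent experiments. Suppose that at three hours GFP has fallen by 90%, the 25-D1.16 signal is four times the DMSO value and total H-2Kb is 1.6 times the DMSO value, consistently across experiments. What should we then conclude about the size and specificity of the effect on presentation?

The tempting calculation is to divide 4 by 1.6 and report a 2.5-fold specific effect. That assumes total H-2Kb is an independent reference, and here it may not be. AF6-88.5 counts Kb carrying all sorts of peptides, including SIINFEKL and any others released from your fusion. Class I molecules generally need a peptide to leave the ER and remain stable at the surface, so destroying most of an abundant protein within three hours could raise total Kb by supplying more ligands. Dividing would then remove part of the effect you set out to measure.

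Alternatively, dTAG-13 could raise Kb independently of the fusion, through an off-target effect or macrophage activation. That would tend to lift many complexes together. A uniform 1.6-fold rise would not explain your fourfold change, but it could contribute. Nor can you separate these explanations by subtracting one signal from the other, because the antibodies have different brightness and affinity. SIINFEKL could quadruple while remaining a tiny share of surface Kb.

The ordinary technical worries are less persuasive. Separate aliquots rule out competition between the antibodies, titration makes saturation of the assay by insufficient antibody unlikely, and viability gating removes most sticky dead cells. Four consistent experiments argue against chance. The 90% loss of GFP supports efficient degradation, although it does not predict the size of the presentation response. The DMSO cells probably already present peptide from newly made, rapidly degraded copies, and only a small fraction of the peptide released by either route reaches the surface.

I would conclude that dTAG-13 increases surface Kb–SIINFEKL staining about fourfold at three hours, and report the 1.6-fold rise in total Kb beside it as a second result. I am fairly confident that the epitope is preferentially increased, but 2.5-fold describes only its enrichment within the Kb pool, and should not be presented as a corrected effect of degradation.

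Before attributing both changes to degradation, run the same treatment on cells expressing GFP-ovalbumin without the FKBP tag. If neither stain moves, both increases probably follow from destroying the fusion. If they rise there too, you have a direct estimate of the compound's own contribution.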